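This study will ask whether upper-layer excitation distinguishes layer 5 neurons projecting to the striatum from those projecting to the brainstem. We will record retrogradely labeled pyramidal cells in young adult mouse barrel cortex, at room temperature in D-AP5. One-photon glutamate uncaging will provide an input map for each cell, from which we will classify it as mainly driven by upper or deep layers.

Classification will use maps made with and without parvalbumin (PV) cell silencing. Uncaging recruits PV inhibition, leaving standard maps short by about a third of the upper-layer input found during silencing, which could misclassify borderline cells. PV-Cre mice will receive Cre-dependent eNpHR3.0 virus 2–4 weeks beforehand. Alternate flashes will be paired with full-field 593 nm light, from 7 ms before to 60 ms after, sufficient to block labeled cells' spikes. Which map better represents connectivity remains open. We will report both by layer and flag every neuron whose class changes.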